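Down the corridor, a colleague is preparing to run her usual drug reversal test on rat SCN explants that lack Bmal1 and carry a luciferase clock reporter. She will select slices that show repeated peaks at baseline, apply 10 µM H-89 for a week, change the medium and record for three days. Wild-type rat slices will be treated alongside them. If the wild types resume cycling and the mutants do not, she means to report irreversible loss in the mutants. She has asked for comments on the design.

Her wild types cannot set the deadline for her mutants. In mouse SCN explants given chronic H-89, wild-type rhythms return immediately on washout, while Bmal1−/− rhythms usually return only after a second washout. This is known from qualitative observation in mice, so in rats she should leave room for a late restart without counting on one.

A split comparison will tell her what this tissue needs. After the three days, she should lift half of the arrhythmic mutants into new dishes of fresh, drug-free medium and leave the other half undisturbed. Both groups should be recorded for equally long, with a week as a first try. She should fit the baselines and look for repeated peaks without demanding a 24-hour period.

Earlier or more frequent recovery in the washed group would justify keeping the second wash, while equal recovery would mean that waiting is enough. No recovery in either group would call for checks of viability and drug carryover. She should add the split and the extra week now, and drop day three as her test of irreversibility.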